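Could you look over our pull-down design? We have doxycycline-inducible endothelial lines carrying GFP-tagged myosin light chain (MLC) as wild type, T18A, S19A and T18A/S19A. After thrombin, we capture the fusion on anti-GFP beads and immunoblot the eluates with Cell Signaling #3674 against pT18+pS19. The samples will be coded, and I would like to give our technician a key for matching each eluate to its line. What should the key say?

Add a pS19 blot, because #3674 alone won't single out wild type. On membranes it also recognizes S19A phosphorylated only at T18. Use this key for stimulated samples:

| #3674 | Anti-pS19 | Line |
|---|---|---|
| Positive | Positive | Wild type |
| **Positive** | **Negative** | **S19A** |
| Negative | Positive | T18A |
| Negative | Negative | T18A/S19A |

Harvest about three minutes after thrombin, keep phosphatase inhibitors present during capture, and confirm recovery with anti-total MLC. Score only the band at the fusion's size.

Before coding anything, try the key on known eluates, including unstimulated and GFP-only controls. Run them on Phos-tag gels too, and confirm that the S19A signal migrates with singly phosphorylated GFP-tagged wild type. This pilot matters because the pattern comes from one antibody in porcine aortic endothelial cells. If T18 is poorly phosphorylated in your lines, S19A could resemble the double mutant.

Don't substitute native lysates or microscopy for that pilot. The antibody can seem to require both phosphates in either, and it scarcely stains S19A cells. Its specificity has to be shown for your mutants in your assay.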